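An unmoved peak seems to say that a chain-building enzyme did nothing. However, when the enzyme alternates neutral and charged units, their effects on anion-exchange retention can cancel, leaving short products hidden under the starting material's peak.

Similarly, ribosome-gradient shoulders called halfmers invite attribution to the splitting factor ZNF598. They persist in drug-treated cells lacking it, possibly because stalled initiation complexes settle at the same depth.

Both readouts report a position, which need not belong to one species.

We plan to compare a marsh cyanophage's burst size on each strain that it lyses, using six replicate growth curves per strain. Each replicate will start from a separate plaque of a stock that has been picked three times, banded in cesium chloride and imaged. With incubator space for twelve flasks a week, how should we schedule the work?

The schedule assumes one agent on the strength of shared physical traits, and such evidence tends to undercount.

| Part | Column | Ribosome gradient | Phage stock |
|---|---|---|---|
| Readout | Retention | Depth | Density and shape |
| Expected | Starting chain | Split ribosomes | One phage |
| Possibly hidden | Extended chain | Initiation complexes | Another phage |

A difference between strains could therefore reflect different phages, though recorded as one phage's flexibility.

Starting from separate plaques is no guarantee. Two distinct phages of identical appearance can persist through three pickings and banding, then recur together in individual plaques. This is thinly documented and unexplained.

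Schedule sequencing first. Assemble reads from nuclease-treated particles de novo and count complete genomes. If one explains essentially all viral reads, begin the curves, spreading each strain's replicates across weeks. If several appear, allow time to screen plaque lysates by genome-specific PCR and resequence any with a single marker. Until then, assign hosts and burst sizes to the stock.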